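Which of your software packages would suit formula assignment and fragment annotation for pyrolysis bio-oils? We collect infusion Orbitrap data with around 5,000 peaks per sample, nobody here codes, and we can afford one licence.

I don't sell software, but my first choice to trial would be Composer from Sierra Analytics. It is built for petroleum-type mixtures, handles thousands of infusion peaks without coding, and produces the usual heteroatom class, DBE and van Krevelen plots. PetroOrg is the closest alternative and deserves a competing quote, especially if collaborators use it. Spend the licence on formula assignment, since that is most of your workload.

For fragments, use the elemental composition tool in Thermo's FreeStyle or Qual Browser, which you probably already have, limiting the elements to those in the precursor ion. SIRIUS adds fragmentation trees through a graphical interface, although its web services are free only for academic or non-commercial use. An infusion isolation window usually contains several precursors, each with isomers, so trust neutral losses and compound classes more than suggested structures. Compound Discoverer becomes the better purchase if you move to LC-MS/MS.

Before paying, ask each vendor to process one of your raw files, a blank and a sample spiked with known compounds. Start with up to 100 carbons, 200 hydrogens, 25 oxygens and two nitrogens, allowing more nitrogen and one sulfur for algal or sludge feedstocks. Include sodium adducts in positive mode and chloride in negative mode, because sugars readily form them. Recalibrate on an abundant oxygenated homologous series, then assign within 1 to 2 ppm.

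Choose the package that gets the spikes right, recognises carbon-13 peaks and lets a colleague repeat the batch unaided. The percentage assigned is a poor guide, because loose settings inflate it. Confirm current availability, support for your raw files, and whether the licence is perpetual and can sit on a shared workstation.

If both quotes are too high, try Formularity from PNNL or the browser-based ICBM-OCEAN. Both are free and need no code, but they were designed for natural organic matter, so check that their filters retain your oxygen-rich sugars.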